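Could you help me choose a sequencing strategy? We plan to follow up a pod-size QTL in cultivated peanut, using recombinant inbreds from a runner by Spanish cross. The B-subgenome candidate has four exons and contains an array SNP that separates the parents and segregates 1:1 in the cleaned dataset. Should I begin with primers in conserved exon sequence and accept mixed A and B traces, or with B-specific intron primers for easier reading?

Your choice rests on a genotype obtained where two nearly identical sequences coexist. In that setting, a test can return a convincing answer from the wrong sequence when the right one is gone. A fully selective follow-up then returns a blank, which looks just like technical failure.

If one of your parents lacks the B segment, its SNP call could be coming from A. The intron primers would give an empty lane, and you would probably blame a primer mismatch and miss the largest difference between the parents.

In oilseed rape, even a polymorphic marker segregating 1:1 can lie in a segment that one parent has lost, the likely explanation being that its probe detects the homoeologue. Peanut is also an allotetraploid, so I would check for this without assuming it.

First recover the markers dropped during cleaning, and see whether physical neighbours fail together in one parent and the same half of the lines. Then start with your conserved primers, making sure that they flank several bases distinguishing A from B. Both parents should give a band to sequence. Double peaks at those bases indicate both copies, while A peaks alone suggest loss of B. Move to the intron primers once you have seen B in both parents.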